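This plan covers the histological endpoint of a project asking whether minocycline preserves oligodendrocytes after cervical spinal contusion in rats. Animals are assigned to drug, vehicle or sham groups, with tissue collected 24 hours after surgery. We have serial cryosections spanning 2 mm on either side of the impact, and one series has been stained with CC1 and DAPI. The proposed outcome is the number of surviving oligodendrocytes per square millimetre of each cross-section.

Whole-section CC1 density will be replaced by two outcomes, sampled at matched distances from the impact: CC1-positive cells in white matter, and cells with both CC1 and nuclear SOX10 in grey matter.

The reason is that grey matter neurons near a mouse contusion can turn CC1-positive by 24 hours, while the marker remains serviceable in injured white matter and sham tissue. Counting such neurons would hide oligodendrocyte loss, and a drug that altered neuronal survival or labelling could appear to protect glia. Support for this concern is sparse, and its occurrence in rats is unestablished, so we will test for it.

An additional series will receive CC1, SOX10, NeuN and DAPI. In every group, we will divide the number of grey matter CC1/NeuN double-positive cells by the grey matter CC1 total. Because trauma can dim NeuN, large cells with large, pale nuclei will also be flagged as possible neurons.

Densities will be calculated per rat. We will claim grey matter oligodendrocyte preservation only if the treatment difference holds among SOX10-confirmed cells.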